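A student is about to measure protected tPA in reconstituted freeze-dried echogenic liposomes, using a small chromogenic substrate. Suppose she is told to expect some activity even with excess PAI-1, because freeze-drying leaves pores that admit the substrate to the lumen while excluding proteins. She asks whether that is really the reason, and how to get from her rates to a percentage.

That explanation is only a possibility. The enzyme might be in the lumen, within bilayers or inside aggregates, and the calculation needs no choice among them.

Let E be exposed activity, and let S be activity that escapes PAI-1 yet cleaves the substrate. Intact liposomes give A = E + S. Excess PAI-1 removes E, leaving B ≈ S. Hence the shielded percentage is **100 × B/A**.

Detergent lysis gives a rate C, which she should divide by free tPA's detergent-to-buffer rate ratio to obtain the corrected total, T. The usual difference, T − A, cancels S and therefore undercounts shielding.

Adding detergent before PAI-1 exposes both pools, so that rate, D, should approach zero, as should inhibited free tPA. If either stays high, she must fix lysis or inhibition.

Different labs see different gains on lysis, so she should compare T with A. If T is clearly larger, E ≈ A − B suggests first trying 100 × [1 − (A − B)/T], which has not been validated. Otherwise, she should report 100 × B/A as shielded, with 100 × D/C as background.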